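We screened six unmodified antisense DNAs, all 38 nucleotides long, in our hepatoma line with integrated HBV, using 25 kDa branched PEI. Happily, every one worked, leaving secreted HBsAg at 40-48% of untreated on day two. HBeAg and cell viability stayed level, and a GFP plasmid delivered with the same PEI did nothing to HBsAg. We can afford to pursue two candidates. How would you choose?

Hold off choosing, because all six could be inactive. Branched PEI carrying almost any DNA of that length can take away half or slightly more of the secreted HBsAg, sparing HBeAg and viability. Plasmid complexes do not do this, and neither does polymer or oligo separately. The evidence is narrow, so find the size of the effect in your own line.

1. Order a non-targeting, single-stranded, unmodified 38-mer. Complex it at the candidates' PEI-to-DNA mass ratio and run all seven through the same dose series. Expect that it may suppress even at low doses.
2. Score each candidate as 1 − (candidate HBsAg / control HBsAg). A candidate at 44% against a control at 44% scores zero. The score assumes multiplying effects, so keep the percentages of untreated beside it.
3. Rescreen in a different reagent whose control leaves HBsAg near normal, checking delivery with a fluorescent oligo.
4. Measure the target RNA against the non-targeting complex.

Spend your budget only on candidates that beat that control, reduce the transcript and work in both carriers.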